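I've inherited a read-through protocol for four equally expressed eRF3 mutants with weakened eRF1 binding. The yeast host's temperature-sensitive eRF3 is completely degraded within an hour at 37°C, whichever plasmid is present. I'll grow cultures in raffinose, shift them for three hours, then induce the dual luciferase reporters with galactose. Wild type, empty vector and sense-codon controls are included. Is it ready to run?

Heat is standing in for deletion here, and an inactivated protein can go on occupying its partners. Surviving host eRF3 could keep eRF1 from my weak binders, raising their read-through despite equal expression. Survivors can also cover up defects in proteins that assemble with themselves. Findings differ between labs, so the thing to check is how mutants behave once the resident protein has gone.

This protocol already does that. Our host's protein is destroyed two hours before reporter induction, leaving nothing to compete or co-assemble while luciferase is being made.

I'll run it unchanged. For each mutant, I'll divide the stop-codon firefly/Renilla ratio by the sense-codon ratio, multiply by 100, and attribute any reproducible excess over wild type to that mutant at 37°C.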